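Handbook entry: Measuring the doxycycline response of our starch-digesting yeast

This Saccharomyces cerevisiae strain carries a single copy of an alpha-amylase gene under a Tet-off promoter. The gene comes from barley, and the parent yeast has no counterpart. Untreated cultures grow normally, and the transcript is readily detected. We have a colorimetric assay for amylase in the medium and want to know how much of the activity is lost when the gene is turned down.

Compare the strain with and without doxycycline.

That comparison can mislead when a regulatable promoter has replaced a gene's own promoter. The untreated cells may then already lack part of the gene's normal function, despite normal transcript level and growth, and must be judged against wild type and a native-promoter add-back. Here the gene comes from barley. The yeast has lost no native regulation or allele of it, so the untreated culture is the right reference.

1. Start at least three cultures from separate colonies. Independent cultures capture variation that repeated readings of one flask miss.

2. Wash each culture and divide it between fresh medium with doxycycline and fresh medium with solvent alone. Washing removes enzyme that has already been secreted, and splitting gives each treated sample a matched control.

3. Treat the parent yeast in the same way. It supplies the assay background in each medium.

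4. Grow the cells for several generations, then wash them into fresh medium of the same kind for a fixed collection period. Otherwise, enzyme made before repression took hold would count as residual expression.

5. Record cell density and check the transcript. These readings confirm repression and keep a difference in cell number from passing for a difference in output.

6. Assay the cleared medium within the linear range, since a saturated assay understates differences. Subtract the matching background and divide by cell density.

7. For each pair, divide the repressed activity R by the untreated activity U. Report the fraction lost, 1 − R/U, with a confidence interval across cultures.

8. Repeat with an independent transformant to check that the response is not peculiar to one clone.

The fraction lost answers the question as it stands, and no further strain construction is needed.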